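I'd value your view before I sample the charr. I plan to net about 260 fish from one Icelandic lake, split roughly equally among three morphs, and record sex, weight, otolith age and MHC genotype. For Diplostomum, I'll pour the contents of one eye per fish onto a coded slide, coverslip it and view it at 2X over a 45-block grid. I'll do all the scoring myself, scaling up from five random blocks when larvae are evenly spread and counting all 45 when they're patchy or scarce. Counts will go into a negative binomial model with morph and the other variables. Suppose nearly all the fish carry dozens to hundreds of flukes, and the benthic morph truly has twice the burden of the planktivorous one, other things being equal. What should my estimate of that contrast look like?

Diplostomum cercariae penetrate the fish and migrate to the eyes, accumulating over many separate encounters, so each eye gets roughly half the total. Could counting just one mislead you? With 100 flukes, chance would typically put about 45 to 55 in your eye, which is small beside the severalfold differences usual between fish. Even a more lopsided split would only add scatter. To bias the contrast, the sampled eye would have to hold a consistently different share in one morph, and there's no reason to expect that. Halving both means leaves their ratio unchanged, and scaling up from random blocks likewise adds some noise without favouring either morph.

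So you should get a benthic to planktivorous ratio near 2, or a coefficient of about 0.69 on the log scale. With about 87 fish per morph, and assuming a dispersion parameter of 1 to 2, the 95% interval would be roughly 1.5 to 2.6, somewhat wider if weight and age track morph closely. That should be a clear difference. Report the means as flukes per eye.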